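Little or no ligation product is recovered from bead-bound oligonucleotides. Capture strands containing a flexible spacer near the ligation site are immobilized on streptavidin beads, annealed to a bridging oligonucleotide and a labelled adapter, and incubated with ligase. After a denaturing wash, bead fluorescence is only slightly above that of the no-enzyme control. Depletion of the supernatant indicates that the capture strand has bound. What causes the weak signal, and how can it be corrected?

The likeliest cause is that the spacer lies too close to the nick for the ligase to grip, although bead crowding can look identical. Run the same ligation without beads, alongside a spacer-free capture strand, and examine both on a denaturing gel.

- If only the spacer strand fails, move the spacer toward the biotin, leaving at least 10 to 12 paired nucleotides before the nick. If it cannot move, try more ligase overnight at 16°C. If the bridge crosses the spacer, put thymidines opposite it, starting with two for hexaethylene glycol and testing neighbouring lengths. A long, stiff adenine run can hold the junction out of reach.
- If both work, suspect crowding. Reduce loading five- to tenfold, add 0.05% Tween 20 and keep the beads suspended. Rinse into ligase buffer first, because high-salt binding buffer inhibits the enzyme.
- If both fail, confirm the donor's 5′ phosphate, a free 3′ hydroxyl and gap-free pairing, then replace the ligase and ATP buffer.

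Supernatant depletion shows binding, but not retention through the wash. Carry a biotinylated, fluorescent oligonucleotide through the procedure to reveal stripping or quenching. If it is lost, replace hot washes with brief room-temperature 0.1 M NaOH, provided the dye tolerates it. Return to pH 8 before reading, especially with fluorescein.

If ligation on beads remains poor, ligate in solution and capture afterwards, which is often the simplest fix.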